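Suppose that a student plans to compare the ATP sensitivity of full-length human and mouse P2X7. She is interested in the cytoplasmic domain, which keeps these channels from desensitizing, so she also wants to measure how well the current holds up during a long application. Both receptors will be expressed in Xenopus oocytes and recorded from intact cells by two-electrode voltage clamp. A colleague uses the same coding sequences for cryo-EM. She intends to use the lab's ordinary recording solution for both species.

**Question 1. When does human P2X7 call for different handling from mouse P2X7?**

The difference comes up when the full-length receptor is purified for cryo-EM in dodecyl maltoside (DDM) and cholesteryl hemisuccinate (CHS). Human preparations at low CHS can give clear extracellular and transmembrane density with a weak or absent cytoplasmic domain, which is not how mouse and rat behave. The cause remains unsettled. Her colleague should begin by extracting the human protein in 40 mM DDM with about 17 mM CHS, roughly twice the CHS used for mouse, because this gives maps containing the domain.

**Question 2. Should the student alter her solution for that reason?**

No. She is recording from intact oocytes, so her receptors stay in the plasma membrane throughout. The extra CHS belongs to a detergent extraction, and her experiment has no such step. Whatever explains the weak density, it gives her no reason to supplement the bath. DDM at extraction strength would destroy the cells, and adding a sterol could alter the very gating she wants to measure.

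**Question 3. How should she carry out the comparison?**

She should inject oocytes from the same batch with RNA for either receptor, keep some uninjected as controls, and allow time for expression. She should then clamp each cell at the same potential, such as −60 mV, and record a baseline. The pH and divalent ion concentrations must match between groups, since both affect the response to ATP.

Next, she should apply ATP repeatedly until the responses are stable, then run a concentration series with washes between applications. Normalizing each cell to its maximum and fitting a Hill curve gives the half-maximal concentration. Finally, she should give a long pulse of fixed duration and divide the final current by the peak. She should record both species in the ordinary CHS-free solution, as planned.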